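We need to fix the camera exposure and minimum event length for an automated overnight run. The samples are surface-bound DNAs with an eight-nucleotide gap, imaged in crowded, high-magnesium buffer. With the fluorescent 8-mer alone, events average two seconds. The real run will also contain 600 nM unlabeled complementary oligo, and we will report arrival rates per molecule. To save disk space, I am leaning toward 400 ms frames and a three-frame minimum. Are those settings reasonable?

Probe dwell time can drop markedly with 600 nM complement present, even without a designed toehold. Settings based on two seconds could therefore discard most events and make the loss look like fewer arrivals. First run a fast-frame pilot, titrating matched and single-mismatch oligos separately from zero to 600 nM. Measure frequency and fit dwell at each point. For each lifetime τ, a cutoff t retains roughly exp(−t/τ) of events, so keep your three frames well below the shortest τ. Not every lab sees shortening, so check it in that pilot.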